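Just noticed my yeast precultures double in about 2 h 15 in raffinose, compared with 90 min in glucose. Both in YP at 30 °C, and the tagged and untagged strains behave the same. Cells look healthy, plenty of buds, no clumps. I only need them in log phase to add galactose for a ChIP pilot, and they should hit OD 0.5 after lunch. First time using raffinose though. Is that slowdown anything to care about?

No, that slowdown is normal. A doubling time of 2 h 15 in YP raffinose against 90 minutes in glucose is about what you'd expect, because raffinose has to be cleaved by invertase outside the cell and supplies sugar more slowly. Your tagged and untagged strains match, so there's no sign that the tag affects growth either. Go ahead when they reach OD 0.5.

For this afternoon:

- Add galactose to 2% final, which is one volume of 20% stock to nine of culture. There's no need to wash, since raffinose doesn't repress the GAL genes as glucose does.
- Use filter-sterilized galactose if you have it, as autoclaving can degrade the sugar. Warm the stock to 30 °C if you're adding a large volume.
- Take and crosslink an uninduced sample just before the addition, and put the untagged strain through the same induction as your background control.
- Expect a quick response. GAL transcripts appear within about 15 to 30 minutes, so an hour is a sensible single point for occupancy at a GAL gene. If galactose drives your protein or a nuclease, try one, two and three hours.
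- Record the OD at each harvest and take equal numbers of cells, since they will keep growing. About 50 mL per sample is a usual starting amount.
- Freeze a small unfixed pellet before and after induction. If the ChIP is blank, a western, RT-qPCR or cutting assay will tell you whether induction worked.

If the cultures run late, inducing at OD 0.4 is fine, provided both strains are at a similar density. For the full experiment, use your measured doubling time to set the overnight inoculum: 16 hours is about seven doublings, so a log-phase raffinose culture diluted to OD 0.004 should be near 0.5 the next morning. Allow extra time if the starter comes from glucose or stationary phase.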